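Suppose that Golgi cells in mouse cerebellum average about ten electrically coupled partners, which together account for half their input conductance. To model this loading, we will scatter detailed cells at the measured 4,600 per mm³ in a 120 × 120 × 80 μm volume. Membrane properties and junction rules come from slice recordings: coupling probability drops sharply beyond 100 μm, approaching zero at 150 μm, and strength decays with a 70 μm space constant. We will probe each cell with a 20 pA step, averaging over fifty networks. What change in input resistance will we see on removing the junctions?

If junctions supply half the input conductance, removing them should double input resistance, provided my model cells carry the load that real cells do. Scattering cells at the measured density and wiring them by distance works for tissue much wider than the connection range, so I need to check whether this box qualifies.

Its volume is 0.00115 mm³, which holds about five cells. Each therefore has only four or so possible partners. Coupling extends towards 150 μm, yet no point is more than 40 μm from a face, so every cell is an edge cell. With typical separations around 70 μm and some pairs unconnected, I estimate roughly three partners rather than ten. Averaging fifty networks only makes that deficit more reproducible.

Could stronger connections compensate? The box favours close pairs, and the missing distant partners are the weaker ones. But each remaining junction would need about three times the usual average effect, whereas being 20 to 30 μm closer gives only about 1.3 to 1.5 times the strength. The neighbours are also poorer current sinks, because they have few onward connections. I would expect roughly 30 to 45% of the intended junctional load.

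Removing the junctions should therefore raise input resistance by roughly 30 to 45%, well short of doubling, with the exact figure depending on the probability curve. To recover the twofold change, I would extend the layer to about 600 μm across at its real thickness, probe cells at least 150 μm from artificial edges, and confirm that they average ten partners.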